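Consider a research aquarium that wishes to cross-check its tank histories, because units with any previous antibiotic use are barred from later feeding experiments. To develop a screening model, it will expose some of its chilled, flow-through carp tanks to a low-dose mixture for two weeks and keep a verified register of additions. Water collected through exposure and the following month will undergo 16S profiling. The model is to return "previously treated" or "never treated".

Take the class of each sample straight from the register. Doing so causes trouble when the classes are meant to describe the present condition of the water, since a dilute antibiotic's effect in such tanks builds slowly and mostly fades within a week of withdrawal. Here, however, the classes describe treatment history, and a tank remains previously treated however normal its community becomes. Fading may make prediction harder, but it cannot make the register wrong. Assign "previously treated" from the first addition onward, including the whole final month.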